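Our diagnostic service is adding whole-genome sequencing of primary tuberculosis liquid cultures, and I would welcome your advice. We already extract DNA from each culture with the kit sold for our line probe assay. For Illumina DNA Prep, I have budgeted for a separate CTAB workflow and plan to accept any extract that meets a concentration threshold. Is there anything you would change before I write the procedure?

Try GenoLyse, your line probe kit, as the sequencing extraction too. Ethanol-precipitate the cleared lysate, redissolve it and purify it with a matching volume of AMPure XP beads. Although alkaline denaturation ought to obstruct tagmentation, the results can rival CTAB for much less work.

Replace the concentration threshold with a PCR screen for approximately 600 bp of mycobacterial DNA. Yield alone would pass Xpert buffer extracts, which fail to make libraries, whereas PCR flags them. Reliability is not yet well measured, so verify libraries, mapping and depth locally, including on weak cultures.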